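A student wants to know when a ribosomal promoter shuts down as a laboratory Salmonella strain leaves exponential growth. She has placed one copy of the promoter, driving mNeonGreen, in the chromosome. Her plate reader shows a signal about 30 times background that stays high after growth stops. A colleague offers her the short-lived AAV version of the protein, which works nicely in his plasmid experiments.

**1. What would a quick swap get wrong?**

It could make an active promoter look silent. AAV is an ssrA degradation tag, and a signal that survives it on a plasmid can vanish at single copy. Proteases probably destroy the smaller protein supply before it matures.

**2. What should she build?**

She should add the nominally slow ASV tag at the same locus. Because mNeonGreen is unusually sensitive to tagging, she can expect a half-life near an hour while keeping a little over half her signal. The strain must have the ClpXP protease.

**3. How can she tell that it works?**

Results differ between laboratories, so she should compare her tagged, untagged and nonfluorescent strains directly. If they are sensitive, she can stop translation with chloramphenicol and spectinomycin and read every ten minutes for three hours. After subtracting background and dividing by optical density, she finds when the tagged-to-untagged ratio halves. She should repeat this in each relevant growth phase and confirm that the reporter follows a known shutoff.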